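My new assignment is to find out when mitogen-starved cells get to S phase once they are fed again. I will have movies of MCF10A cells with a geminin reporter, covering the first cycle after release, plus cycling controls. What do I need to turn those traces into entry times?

I need EdU too. Reporter onset marks APC/C-Cdh1 inactivation, and although synthesis roughly coincides with it in cycling cells, median EdU in these released cells becomes detectable about an hour later. Whether synthesis starts late or just slowly is unresolved. I'll end parallel movies with 10 μM EdU for 15 minutes while cells are entering S phase, match stained cells to traces, and plot median EdU against time since onset, scoring both conditions alike. Unless EdU rises at onset, I'll report my times as APC/C-Cdh1 inactivation.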